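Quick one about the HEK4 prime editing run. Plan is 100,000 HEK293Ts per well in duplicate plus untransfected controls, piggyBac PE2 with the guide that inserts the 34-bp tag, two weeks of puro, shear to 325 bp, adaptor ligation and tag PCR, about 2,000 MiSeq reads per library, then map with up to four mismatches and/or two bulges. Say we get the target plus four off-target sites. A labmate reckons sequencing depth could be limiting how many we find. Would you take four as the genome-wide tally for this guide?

A falsely short list could pass both planned checks. Untransfected cells reveal background amplification, and duplicates can agree on the abundant sites while both miss the rare ones. The step neither tests is how thoroughly sequencing samples the library.

At 2,000 reads, even if every read were useful, a site making up 0.1% of the library would average two reads and be absent about 14% of the time. A site at 0.01% would be absent about 82% of the time. Requiring several supporting reads raises the detection floor to a few tenths of a percent. HEK4 is a notably promiscuous spacer, and off-target activity spans orders of magnitude, so real sites are likely to lie below that floor.

The useful depth will also be lower than 2,000. The intended target will take many reads, and the integrated piggyBac vector carries the tag in its guide cassette, so tag PCR can amplify that too. If these together took, for illustration, 90% of the reads, only 200 would remain for all off-target loci.

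Four should therefore be reported as a minimum, representing the most readily tagged sites, and the labmate's concern is justified. Resequence the existing libraries to roughly one or two million reads each, remove vector reads and PCR duplicates, and subsample to see whether the site count levels off. More sites will probably appear. Even a plateau counts only those detectable with this tag, cell input and mapping rule, so confirm candidates by targeted amplicon sequencing.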